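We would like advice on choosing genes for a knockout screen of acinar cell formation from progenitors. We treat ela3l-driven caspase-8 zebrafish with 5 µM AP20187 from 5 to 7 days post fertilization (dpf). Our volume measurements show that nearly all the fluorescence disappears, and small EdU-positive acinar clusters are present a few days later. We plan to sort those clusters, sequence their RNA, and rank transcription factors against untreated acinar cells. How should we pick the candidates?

Change the treatment age before you sequence, because those clusters may be expanding escapees. Acinar tissue is still proliferating fast at 5–7 dpf, and ablation then spares around one part in twenty, probably cells that had yet to activate the transgene. Your ranking could favor genes for ordinary growth and maturation.

Keep the same dose, but apply it at 7–9 dpf, after proliferation has dropped. Take samples at washout and 2, 4, 6 and 8 days later, each following 48 hours of EdU. At days 2–4, require a treated-to-control volume ratio near zero, almost no reporter-positive nuclei with or without EdU, and reduced ela3l and trypsin by qPCR. Use age-matched controls throughout.

Expect a pause of about four days. During it, collect the few ptf1a-positive, ela3l-negative cells in the pancreatic head, using a ptf1a reporter and pooled larvae. Collect new acinar cells at days 6–8. Then prioritize factors that rise before or as ela3l returns.

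Those head cells are only the likely source, so use permanent lineage tracing before describing your hits as progenitor genes.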